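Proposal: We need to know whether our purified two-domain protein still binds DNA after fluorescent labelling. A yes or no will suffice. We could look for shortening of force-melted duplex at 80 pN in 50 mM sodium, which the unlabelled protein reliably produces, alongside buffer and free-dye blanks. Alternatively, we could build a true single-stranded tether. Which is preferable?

Review: The first assay has a slack strand beside a taut one, and linking such a pair shortens it by redistributing the force. Protein can probably do this to melted DNA, giving about 0.05 nm/nt that is easily mistaken for compaction.

That error arises only when shortening is translated into a shape, however, and you ask only whether the protein binds. It must bind to bridge strands, just as it must to bend one, so either source of signal gives the same answer.

Use the melted duplex, with the blanks you have planned. If the labelled protein shortens it and the blanks do not, report that DNA binding survives labelling.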